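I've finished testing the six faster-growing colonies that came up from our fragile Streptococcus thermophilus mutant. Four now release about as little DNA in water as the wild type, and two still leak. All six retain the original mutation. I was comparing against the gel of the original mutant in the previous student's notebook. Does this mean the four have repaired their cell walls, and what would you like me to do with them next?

Not necessarily. My best bet is that the four carry second-site suppressors, but these could reduce autolysis, lower turgor or otherwise compensate without restoring the wall. An old gel is also a weak comparison, because growth medium, growth phase, loading and staining can all change the signal.

I'd like you to do the following:

1. Streak all six to single colonies and freeze glycerol stocks now, before they change further. Keep the two leaky ones, since they may separate the growth defect from the fragility.
2. Repeat the assay alongside wild type and the original mutant, fresh from the freezer, using three independent cultures each. Harvest in exponential phase and match medium, OD, washes and time in water. If the original mutant doesn't leak, sort out the assay or stock first, and check your broth against the notebook. Growth in glucose-M17 or with added salt can mask fragility in low-c-di-AMP Lactococcus even after washing, probably by lowering turgor. Your mutant may differ, so check by comparing broths without added salt.
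3. Quantify DNA with a fluorescent dye, including a bead-beaten sample of each strain for total content. Plate before and after treatment too, since extra nuclease activity could hide lysis.
4. Measure growth rates and check shape and chain length by microscopy. Longer chains would suggest reduced autolysin activity, and will also lower colony counts.
5. If the difference holds, sequence the genomes of all six and both parents. Independent hits in one gene are a strong lead, although colonies from one culture may be siblings.

We can then rebuild the best candidate in the original mutant and decide whether wall analysis is worthwhile.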